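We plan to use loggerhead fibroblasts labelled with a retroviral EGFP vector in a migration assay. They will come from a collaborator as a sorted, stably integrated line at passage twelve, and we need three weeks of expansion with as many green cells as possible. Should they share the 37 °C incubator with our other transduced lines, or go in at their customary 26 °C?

A mammalian vector in cool-grown cells does raise the question of whose needs should set the thermostat, since a tool can fail in conditions that suit its host. During infection, the vector's needs count. Delivery to these cells is poor at 26 °C and improves with 12–20 hours at 37 °C, probably because the enzymes that install the gene prefer warmth.

In your line, those enzymes have finished their job. The reporter is part of a chromosome and is copied with it, so warming has no delivery left to improve. Nor does tolerating one warm night imply tolerating three weeks. Grow them at 26 °C as usual.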